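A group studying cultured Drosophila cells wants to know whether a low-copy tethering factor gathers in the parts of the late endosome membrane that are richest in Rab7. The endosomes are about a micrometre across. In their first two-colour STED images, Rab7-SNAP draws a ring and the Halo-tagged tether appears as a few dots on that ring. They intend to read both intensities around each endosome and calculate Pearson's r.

Start from how a profile arises. A molecule contributes only if its tag carries dye and yields detected photons. If a resolved spot holds N labelled molecules on average, chance variation relative to the mean is roughly 1/√N. STED shrinks the spot, so for a scarce protein N may fall below one. The dots then reveal location, but their spacing is largely chance.

Write each profile as signal plus independent noise, and let q be the real fraction of its variance. Noise leaves covariance unchanged while enlarging both variances, so observed r ≈ true r × √(q1 × q2). For illustration, fractions of 0.9 and 0.1 preserve only 30% of the correlation.

The weak channel therefore needs more molecules and photons per spot. Fuse the tether to GFP and record it confocally, before STED. Give Rab7 the Halo tag, which generally labels more densely than SNAP, and image it by STED with silicon rhodamine. Check registration, trace that ring, and correlate both intensities along it.

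The result describes co-distribution at roughly 250 nm. GFP's advantage rests on observed signal quality, so confirm it in your dimmest cells.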